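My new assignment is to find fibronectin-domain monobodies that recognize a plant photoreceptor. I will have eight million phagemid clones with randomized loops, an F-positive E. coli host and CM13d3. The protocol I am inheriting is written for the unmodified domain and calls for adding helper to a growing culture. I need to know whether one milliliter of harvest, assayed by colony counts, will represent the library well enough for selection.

A protocol that suits the parent may not suit my pool. I know that RECK CC4 libraries lose several logs of titer relative to their parent when F-positive cells are superinfected with this helper. That has not been established for monobodies, so I will measure before changing hosts.

I need four small cultures, two of the real library and two of the unmodified domain, all superinfected together. I will titer their supernatants on TG1 with ampicillin. Dividing the library titer by eight million gives average copies per clone in my milliliter. A titer of 10^10 per mL would mean 1,250, whereas 10^7 would mean barely one.

If the library keeps pace with the parent and supplies hundreds of copies or more, I will keep the inherited protocol. If it trails by logs, I will try electroporating the plasmid pool into DH5alpha that already has CM13d3, aiming for 24 million transformants to keep about 95% of evenly represented clones. If that brings the titer back and I reach that count, I will make every round's phage that way.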